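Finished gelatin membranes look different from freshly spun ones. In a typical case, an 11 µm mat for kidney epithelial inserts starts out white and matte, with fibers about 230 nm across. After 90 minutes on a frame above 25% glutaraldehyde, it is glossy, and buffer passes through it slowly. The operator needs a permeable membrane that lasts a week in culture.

**Likely cause.** Water evaporating from the crosslinking solution has merged the fibers. Frames cannot prevent this, and milder treatment risks a membrane that disappears within about a day.

**Remedy.** Start again with a sacrificial underlayer. Electrospin polyvinylpyrrolidone (PVP) to about 175 µm, lay the gelatin fibers straight onto it, and keep the pair dry until use. Repeat the same vapor exposure in the fume hood without separating them. The PVP loses its own fiber structure, seemingly capturing moisture, while the gelatin network stays open.

Fasten the brittle stack gently in the insert, gelatin facing the cells, before it touches water or ethanol. Soak off the PVP, allow four hours in 2 M glycine, rinse twice with buffered saline, and transfer to medium.

**Verification.** Before soaking, electron microscopy should show separate fibers above and a continuous film below. Compare about 100 gelatin diameters with their starting values. This remedy has had little testing, so treat a bare mat for comparison. If fusion persists, a thicker or drier underlayer is reasonable to try, though untested.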